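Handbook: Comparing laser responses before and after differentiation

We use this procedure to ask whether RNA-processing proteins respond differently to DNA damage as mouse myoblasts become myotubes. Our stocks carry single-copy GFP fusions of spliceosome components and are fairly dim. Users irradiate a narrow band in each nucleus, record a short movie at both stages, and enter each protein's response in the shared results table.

Complete these steps before entering a protein as unresponsive or stage-specific. A component kept busy by splicing may form almost no band even when binding sites are plentiful, and differentiation could change how much of it is spare.

1. Record brightness before damage, and add cells expressing about two to four times more fusion at each stage. Extra protein can expose a response hidden in dim stocks. Compare stages at matched brightness, and check expression levels before relying on published behavior.

2. Prepare three dishes of dim cells per stage, with vehicle, 50 μM DRB or 100 nM spliceostatin A. Blocking transcription or splicing can release working molecules, so a band may appear with treatment. These first two steps do most to prevent false negatives.

3. Pretreat for roughly an hour and verify that the drugs work in muscle cells. Treatment lasting a day can reduce repair proteins such as RAD51.

4. Film immediately, with GFP-only controls and an independent damage marker. Responses can be fleeting, and equal laser settings may damage the two stages differently.

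5. Subtract background and use R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)], which corrects for general bleaching. Enter recruitment above one or exclusion below one only when the change exceeds that in undamaged regions.

6. Read the conditions as a set. A band uncovered by added expression and both drugs suggests a shortage of free protein. Follow up by photobleaching undamaged nuclei, because release should shorten recovery. Higher mobility with a weaker band at comparable damage points toward sites that require transcription.

7. Repeat for every component. Some leave the track, and inhibitors can deepen that loss.

8. State the conditions beside each entry. An induced band does not demonstrate normal endogenous accumulation. The explanation itself rests on one protein in a human cell line, so step 6 is needed before applying it to muscle.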